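An intervention aimed at one activity often takes away another, because both depend on the same machinery. The drug PF-4708671 stops catalysis by the kinase S6K1, but also leaves the kinase heavily phosphorylated. Tubulin acetylation then falls, possibly because it needs the dephosphorylated form. Cells supposed to lack only catalysis have also been depleted of one state of the protein.

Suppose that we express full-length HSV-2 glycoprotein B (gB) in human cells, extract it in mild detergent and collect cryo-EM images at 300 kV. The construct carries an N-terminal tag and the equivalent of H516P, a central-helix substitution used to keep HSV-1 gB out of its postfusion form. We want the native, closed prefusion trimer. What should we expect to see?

Here too, a tool for blocking one thing acts on a part with several uses, so more than its target may disappear.

| Role | S6K1 | gB |
|---|---|---|
| Intervention | Inhibitor | Helix-breaking proline |
| Intended loss | Catalysis | Postfusion state |
| Additional loss | Dephosphorylated form | Closed state |

The cases share a logic, though their mechanisms differ. In HSV-1 gB, the central helix is straight in both end states, so a proline probably penalizes both. What remains is a primed intermediate with kinked helices and a cracked apex. The HSV-2 mutant will probably be primed too, and calling it native would make the resting trimer seem too open.

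To settle this, prepare full-length wild type in the detergent mixture DDM/CHS at pH 8, subclassify both samples in three dimensions, and count sealed and cracked trimers. Wild-type HSV-1 gB is already about four-fifths closed. For a uniform sample, omit the proline, try the counterpart of its closing disulfide, S392C/A527C, and verify the structure against wild type.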